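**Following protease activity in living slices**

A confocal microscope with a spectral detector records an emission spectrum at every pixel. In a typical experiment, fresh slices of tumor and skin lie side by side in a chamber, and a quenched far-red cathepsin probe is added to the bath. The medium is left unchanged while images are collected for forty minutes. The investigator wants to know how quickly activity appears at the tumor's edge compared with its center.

Most people would first fit one dye spectrum and subtract the opening frame. Yet quenching is incomplete, and intact probe keeps soaking into the slice. Its growing glow survives the subtraction and makes accessible regions look enzymatically active.

Intact probe can have a shifted spectrum, so give it its own component. With laser and detector settings fixed, record both untreated tissues and an empty part of the chamber. Measure probe on skin immediately after addition, then on tumor at maximal activation. Subtract each tissue's autofluorescence to obtain the intact and activated references. Measuring on tissue captures binding and optical effects that solutions may miss. Fit every pixel with nonnegative weights:

I(λ) = a·Activated(λ) + u·Intact(λ) + b·Tissue(λ) + s·Chamber(λ).

Compare edge and center using only a, corrected for its pre-probe value and averaged over each area.

Evidence for the shift is narrow, so test it on your microscope. The peak-normalized references must differ beyond replicate scatter, skin should stay low in a, and an inhibitor should reduce the tumor's rise. If the references cannot be separated, keep one dye spectrum, baseline subtraction and the inhibitor control.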